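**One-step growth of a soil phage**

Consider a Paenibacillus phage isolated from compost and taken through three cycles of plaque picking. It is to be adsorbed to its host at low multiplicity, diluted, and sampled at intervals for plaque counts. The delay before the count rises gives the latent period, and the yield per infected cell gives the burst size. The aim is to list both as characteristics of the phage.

Convention accepts three picks as proof of purity, yet a Paenibacillus soil myovirus stock can still contain two unrelated phages. Its growth curve would then describe a mixture. Sequence the lysate used for infection, assemble all reads de novo, and inspect each well-covered contig. Above 100-fold coverage of each, unrelated phages give separate genomes. If one genome appears without mixed bases, assign both values to that phage. Otherwise, list them for the stock until the members have been separated, verified and measured afresh.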